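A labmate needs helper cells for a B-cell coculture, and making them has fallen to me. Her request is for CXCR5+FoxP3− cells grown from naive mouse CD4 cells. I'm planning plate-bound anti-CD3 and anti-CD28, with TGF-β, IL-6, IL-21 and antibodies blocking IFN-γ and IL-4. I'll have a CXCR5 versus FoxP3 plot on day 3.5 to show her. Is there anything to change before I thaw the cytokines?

This mixture fails when the aim is Tfr-like cells from naive precursors, because IL-6 with IL-21 leaves virtually no FoxP3 by day 3.5. For that job I'd use only TGF-β and the two blockers.

She wants FoxP3-negative Tfh cells, however, so losing FoxP3 is exactly what I need. Dropping the interleukins would hand her a culture full of unwanted double-positives. I'll keep TGF-β, IL-6 and IL-21 together from seeding at our normal doses, include the blocking antibodies, and stain on the planned day.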